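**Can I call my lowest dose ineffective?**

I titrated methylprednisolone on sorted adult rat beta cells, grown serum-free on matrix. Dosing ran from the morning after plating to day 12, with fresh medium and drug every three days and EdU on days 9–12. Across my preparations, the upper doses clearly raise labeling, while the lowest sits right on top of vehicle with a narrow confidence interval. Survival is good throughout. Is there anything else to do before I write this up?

**Best answer:** Go ahead and report no detectable effect at that concentration under your conditions. A flat result in this system becomes doubtful when the first dose comes late, because the cells can stop responding to glucocorticoids by day 6 even though they survive well. Yours were first dosed on day 1, so that concern does not apply, and your upper doses show that the assay worked. Reading out on day 12 is fine, since sustained treatment keeps bringing cells into cycle. Plot the curve as usual and give each difference from vehicle with its confidence interval.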